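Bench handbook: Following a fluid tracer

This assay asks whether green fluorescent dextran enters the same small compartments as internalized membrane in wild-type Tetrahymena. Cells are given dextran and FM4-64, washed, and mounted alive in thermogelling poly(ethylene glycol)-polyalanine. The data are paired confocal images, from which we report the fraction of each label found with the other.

1. Establish a slide lifetime by following one mount. Immobilized cells can gradually acquire apparent multivesicular phagosomes that concentrate FM4-64. Polyethylene oxide is particularly associated with them, but thermogel mounts also need screening.

2. Define these bodies beforehand as phagosome-sized, FM4-64-positive structures with smaller vesicles inside. This keeps normal food vacuoles and posterior endosome clusters from triggering rejection.

3. Examine each cell at all depths with only FM4-64 displayed, and image it only if such bodies are scarce or absent. This is the decisive step. Taking every motionless cell could raise overlap if the bodies contain dextran, or lower it if they do not.

4. Skip affected cells instead of cropping out the bodies, since transport elsewhere may be abnormal. Remount frequently to keep usable cells plentiful.

5. Threshold the colors independently. For each, divide intensity within both masks by intensity within its own.

6. Graph overlap and the proportion rejected against minutes mounted, because the size of the bias is unknown. If overlap shifts, compare new and old mounts at matched labeling times to separate mounting effects from normal transport.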